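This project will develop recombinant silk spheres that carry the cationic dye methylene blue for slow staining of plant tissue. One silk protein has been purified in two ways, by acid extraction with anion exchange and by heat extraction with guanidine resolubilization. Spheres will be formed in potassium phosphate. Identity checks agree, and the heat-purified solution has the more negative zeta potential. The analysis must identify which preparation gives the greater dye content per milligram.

Ranking the preparations by solution charge could put them in the wrong order. Acid-extracted silk that bypasses guanidine can assemble into spheres with roughly twofold more negative potential and approaching double the doxorubicin uptake. That pattern has narrow support, and hydrophobic binding probably contributes, so we will test its direction for our dye.

We will prepare spheres in parallel at matched protein concentrations, adding ten volumes of 2 M potassium phosphate at pH 8. We will record their zeta potential in 10 mM NaCl and examine porosity by electron microscopy.

The deciding outcome will be dye bound after 1 mg of spheres spends a night in 1 ml of 25 µg/ml solution. We will subtract the supernatant concentration from the starting concentration, multiply by volume and divide by particle mass. A neutral compound will receive identical treatment. An advantage restricted to methylene blue will favor electrostatics over surface area alone.

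If smaller, smoother particles are needed, we will precipitate the acid stock, dissolve it in 6 M guanidine thiocyanate and dialyze. We will then reassess charge and uptake, because their response to this treatment is unestablished. Release will be measured separately.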